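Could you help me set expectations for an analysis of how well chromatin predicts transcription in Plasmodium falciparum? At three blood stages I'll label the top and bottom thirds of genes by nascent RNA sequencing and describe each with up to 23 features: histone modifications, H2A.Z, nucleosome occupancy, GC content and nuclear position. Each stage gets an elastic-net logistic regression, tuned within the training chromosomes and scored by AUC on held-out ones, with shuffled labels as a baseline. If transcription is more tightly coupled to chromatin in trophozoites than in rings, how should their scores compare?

Your AUC measures how often a highly transcribed gene outranks a weakly transcribed one on chromosomes the model hasn't seen. Tighter coupling should separate those groups more cleanly in chromatin features, and tuning within the training chromosomes keeps that score honest.

One concern is that logistic regression could miss thresholds or interactions. To reverse the comparison, though, trophozoites would need substantially more of their signal in forms that a linear score cannot capture, enough to cancel their real advantage. That seems unlikely. Acetylation, heterochromatin marks and nucleosome occupancy tend to have broadly monotonic relationships with transcription, and a linear model can rank the outer thirds well even when those relationships are curved. As a rough estimate, a more flexible model might add a few hundredths of AUC, probably at both stages. That would matter mainly for a near tie.

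The other consideration is whether the stages have comparable inputs. Rings generally transcribe less, so their labels may be noisier, and "up to 23 features" suggests that some measurements may be missing at some stages. Dropping the middle third protects you considerably, because noise must move a gene a long way to put it in the opposite class. Correlated chromatin marks also partly substitute for one another. These effects could alter a small gap, so make the direct comparison on shared features and check that ring coverage is adequate before attributing the gap to biology.

If coupling is tighter in trophozoites, expect their held-out AUC to be higher than the ring AUC, with shuffled labels near 0.5 at both stages. Rings can still score well above chance. The hypothesis predicts the direction of the difference but not its size, and your design is a reasonable way to see it.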